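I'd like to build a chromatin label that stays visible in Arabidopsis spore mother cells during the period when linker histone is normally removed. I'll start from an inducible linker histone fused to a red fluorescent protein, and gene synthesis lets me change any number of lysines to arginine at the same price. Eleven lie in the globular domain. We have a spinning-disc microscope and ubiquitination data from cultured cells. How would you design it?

When changes cost nothing, it is tempting to make them all, expecting that the useful one must be among them. But including a useful change doesn't guarantee keeping its benefit. The unnecessary ones also act on the molecule, and together they can cancel the gain.

Your starting protein is a case in point. Replace all its globular lysines and it can still disappear at the usual stage, although a single one of those replacements lets it stay. The load of substitutions may destabilise it, but altered neighbouring modifications or another degradation route are also possible. You would get no label, and might wrongly decide that this domain has nothing to offer.

Don't read a failed block as excluding its lysines, and aim for the fewest changes that work. Rank the sites by ubiquitination in the cultured cells. Order the leading candidates as single mutants, plus one small set that may include tail sites but barely alters the globular domain. Compare their brightness with the wild-type fusion before removal starts and in neighbouring cells that retain it, because disappearance says little about a variant that was scarce to begin with. Then choose one that starts bright, localises normally and persists in most stage-matched mother cells across independent lines.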